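How much does the word "specific" promise? Pitx3-eGFP, a fluorescent label used to collect dopamine neurons from mouse brains, also lights up neurons with little or no dopamine machinery. Pool the glowing cells, and their properties blend under one name. A label's reputation says nothing about populations that were overlooked.

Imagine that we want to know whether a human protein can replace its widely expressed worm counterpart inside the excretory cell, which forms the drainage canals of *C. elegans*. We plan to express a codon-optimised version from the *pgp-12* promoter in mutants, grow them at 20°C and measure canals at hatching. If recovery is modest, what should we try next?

The promoter, a genetic switch, defines our population just as the glow defines the neurons. It too has extra members. Despite their excretory reputations, *pgp-12* and another favourite, *glt-3*, switch on reporters in other tissues of the embryo, where canals begin to grow. Adding gene copies might improve recovery through those tissues, and we would announce a replacement inside a cell where it had never worked. Nobody knows how large that risk is, but even full rescue would leave the location unproven.

The next move is to watch the switch operate in whole embryos, then repeat the rescue with a cleaner one, the 785 base pairs upstream of *T28H11.8*. Test the worm protein alongside, because this switch may start too late for either version.

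We can also ask whether the cell needs the worm protein, by attaching a disposal tag, ZF1, and supplying its trigger, ZIF-1, only there. Early embryos have their own trigger, so we should examine worms carrying the tag alone, and use the *zif-1(gk117)* mutant if the protein has an early job.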